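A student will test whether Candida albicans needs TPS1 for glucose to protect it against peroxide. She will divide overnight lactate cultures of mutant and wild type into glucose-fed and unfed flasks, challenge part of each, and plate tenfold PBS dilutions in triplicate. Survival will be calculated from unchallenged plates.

1. Why might her percentages mislead?

Lactate-grown tps1Δ loses viability in PBS. Normalizing cancels this only if challenged and unchallenged cells lose equal fractions, which is not established.

2. What should she check first?

She should plate both strains, from every treatment, after 20 minutes in diluent or fresh medium. Diluent counts should stay near medium, with the mutant faring no worse than wild type.

3. Which assay should she use?

She should combine 1 M sorbitol, matched prototrophs and lower mutant doses, and judge TPS1 only once sorbitol passes that check.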